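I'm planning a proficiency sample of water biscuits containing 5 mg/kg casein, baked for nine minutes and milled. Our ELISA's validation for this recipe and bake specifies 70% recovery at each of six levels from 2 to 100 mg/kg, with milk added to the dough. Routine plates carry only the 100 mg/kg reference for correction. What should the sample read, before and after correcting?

A factor taken at twenty times the sample's level catches my eye, since rules tend to impose their origins on new cases. Rates learned from DNA duplexes, for instance, overpredict strand displacement when one partner is the mimic PNA. In allergen work, egg recovery from cookies can be halved at trace levels, so that a rich reference hides about half the content.

But that requires recovery to change between the reference's level and the sample's. Your validation shows that it stays flat across both, with the allergen baked into this very food. That is exactly when a single factor is valid.

Expect about 3.5 mg/kg before correction. Run the routine reference, divide by 0.70, and you should get about 5 mg/kg, within normal assay scatter.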